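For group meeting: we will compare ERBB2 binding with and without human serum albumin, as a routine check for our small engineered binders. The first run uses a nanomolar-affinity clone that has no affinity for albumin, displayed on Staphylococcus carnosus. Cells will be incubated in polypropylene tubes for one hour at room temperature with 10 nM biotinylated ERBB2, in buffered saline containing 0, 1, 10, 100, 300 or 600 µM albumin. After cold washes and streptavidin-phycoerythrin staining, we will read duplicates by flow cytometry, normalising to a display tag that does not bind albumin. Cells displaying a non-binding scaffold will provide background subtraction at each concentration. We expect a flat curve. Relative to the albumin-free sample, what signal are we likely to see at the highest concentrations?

Your curve should be flat if albumin leaves both the binder and the available ERBB2 concentration unchanged. Your clone has no affinity for albumin, so competition for its binding site should not lower the signal, and the display tag is similarly protected. Free albumin and any biotin it carries should be washed away before the streptavidin arrives, while the non-binding scaffold accounts for changes in general cell stickiness.

At 600 µM, albumin is about 40 mg/mL. That raises viscosity by only a few tens of percent, which should have little effect over an hour. Crowding should also be modest and would, if anything, favour binding.

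The available ERBB2 is less secure. Assuming you use the extracellular domain, 10 nM is roughly 0.7–1 µg/mL, or just 70–100 ng in an illustrative 100 µL. Polypropylene can adsorb on the order of 100 ng of protein per square centimetre, so the wetted wall could take a substantial share. As described, your albumin-free buffer has no carrier protein or detergent to prevent this. Adding albumin coats the plastic and keeps more ERBB2 in solution, making your reference the sample most likely to be underdosed. Neither background subtraction nor display normalisation corrects for that.

This would hardly show if the binder were saturated, but nanomolar affinity does not ensure saturation at 10 nM. For example, with a dissociation constant of 5 nM, losing half the ERBB2 lowers equilibrium occupancy from 67% to 50%. The albumin-containing samples would then read about 133% of the reference without any change in affinity. Since even 1 µM albumin is a hundredfold molar excess over ERBB2, much of the rise could come early in your series.

I would therefore expect the highest concentrations to give a signal above the albumin-free sample, plausibly by tens of percent and approaching a plateau, although the size depends on unmeasured losses. For the routine assay, include a little non-ionic surfactant, such as 0.1% Pluronic, in the ERBB2 dilutions and every incubation, so that all samples receive a comparable dose.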